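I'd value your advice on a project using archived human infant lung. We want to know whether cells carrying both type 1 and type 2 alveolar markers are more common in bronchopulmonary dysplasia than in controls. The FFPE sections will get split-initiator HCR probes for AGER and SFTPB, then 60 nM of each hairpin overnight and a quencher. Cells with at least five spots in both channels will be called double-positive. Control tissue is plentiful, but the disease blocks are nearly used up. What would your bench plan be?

Going straight to the disease blocks could give you double-positive cells that are really ordinary cells with false spots in the second channel. Overnight amplification at 60 nM can create such signal in FFPE tissue. The most useful thing you can do is test 6 nM, which may reduce it. In quenched human lung, highly expressed markers counted at 6 nM divide the two alveolar types with barely any overlap.

1. Lay out four adjacent control sections, crossing 6 or 60 nM with probes present or absent. Omitting probes exposes probe-independent spots. Add a hairpin-free section for autofluorescence and, if obtainable, probed tissue expressing neither marker for off-target signal.
2. After hybridization and washing, rest the sections in amplification buffer for 30 minutes.
3. Have the hairpins ready by the end of that rest. From 3 µM stocks, allow 0.2 µL of each per slide for 6 nM, or 2 µL for 60 nM. Heat them individually for 90 seconds at 95 °C and let them stand for 30 minutes at room temperature, shielded from light.
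4. Mix them into 100 µL of amplification buffer per slide. Amplify under coverslips in a dark box at room temperature for 12 to 16 hours.
5. Pass the slides through four changes of 5× SSC with 0.1% Tween 20, for 5, 15, 15 and 5 minutes.
6. Use one quenching procedure and one set of imaging settings. Record a dye-free channel too. Residual autofluorescence can mimic double labelling, and excluding cells that are bright there may help.
7. Count both channels, asking whether clear type 1 and type 2 cells retain their own marker and how often cells in the negative controls reach five spots.

A clean 60 nM result remains usable if dilution removes true spots. If neither setting is good, explore 20 nM or less time at 60 nM. Otherwise, once 6 nM shows intact marker counts and low background, stain the disease blocks and their controls together at 6 nM.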